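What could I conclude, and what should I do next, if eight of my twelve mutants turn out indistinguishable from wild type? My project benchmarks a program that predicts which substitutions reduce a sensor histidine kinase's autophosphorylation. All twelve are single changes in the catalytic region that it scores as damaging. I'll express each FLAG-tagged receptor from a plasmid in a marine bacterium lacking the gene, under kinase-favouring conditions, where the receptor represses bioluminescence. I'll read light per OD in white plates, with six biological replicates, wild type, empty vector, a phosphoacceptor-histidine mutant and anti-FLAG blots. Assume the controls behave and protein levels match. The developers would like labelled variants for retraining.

Between autophosphorylation and light lie a phosphorelay, regulatory amplification and the luciferase genes, so I need to ask how much kinase activity full repression requires. A plasmid might supply ten times the native amount of receptor, and kinase-favouring conditions push each copy towards its maximum. If the native amount already represses fully, a mutant retaining a tenth of normal activity could look entirely wild type. Those figures are illustrative, but spare capacity on that scale is plausible.

The timescales point the same way. Phosphoryl transfer takes seconds to minutes, while the culture builds its light output over hours. A much slower enzyme can still keep enough regulator phosphorylated, provided it outpaces dephosphorylation. Substitutions that also weaken the receptor's phosphatase activity could conceal a defect further.

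Matching protein levels rules out extra mutant protein as the explanation, but leaves all versions potentially in excess. The empty vector and histidine mutant show that zero activity gives light, without showing where between zero and normal the response begins. Six replicates tighten the estimate of a plateau without moving it. Spillover in white plates could blur dim wells, but removing it would not cure saturation within the cell.

So I could conclude that eight variants retain enough activity to repress luminescence at this expression level. I could not conclude that their autophosphorylation is normal or that the program was wrong eight times. Even the other four would show impaired signalling, which might arise at a later transfer step. Labelling the eight as harmless risks training the program away from correct predictions.

Lowering expression would improve sensitivity, but would still measure the whole pathway. I would withhold the retraining labels and measure initial autophosphorylation rates for all twelve, using equal amounts of receptor and labelled ATP, alongside wild type and the histidine mutant, with any onward transfer to an attached receiver domain disabled. Variants with reproducibly lower rates would be labelled damaging, and only those matching wild type within a useful margin would count as prediction errors.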